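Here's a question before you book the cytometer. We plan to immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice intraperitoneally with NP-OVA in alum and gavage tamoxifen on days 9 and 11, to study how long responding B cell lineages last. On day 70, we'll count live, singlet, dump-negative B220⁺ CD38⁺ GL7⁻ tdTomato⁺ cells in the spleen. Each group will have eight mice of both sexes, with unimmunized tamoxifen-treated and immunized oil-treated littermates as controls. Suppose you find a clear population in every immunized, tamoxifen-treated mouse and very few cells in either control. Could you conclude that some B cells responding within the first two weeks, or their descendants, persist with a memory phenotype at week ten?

A red cell on day 70 tells me that Cre removed the stop cassette in that cell or an ancestor. The mark is permanent and heritable, so it needs no continuing S1pr2 expression. Among B cells, S1pr2 is strongly associated with germinal center cells and their activated precursors, which should be plentiful on days 9 and 11.

Could I get the same cells without an early response? Tamoxifen-independent recombination could accumulate over ten weeks, especially in an expanding population, but that would show in the immunized oil controls. Background germinal centers driven by gut or environmental antigens would supply labeled memory cells in the unimmunized tamoxifen controls. Both are nearly empty, which also disposes of autofluorescence. Follicular helper T cells can express S1pr2, but the B220, dump and singlet gates exclude them and their conjugates.

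I should think about timing, since tamoxifen and its active metabolites linger for days. Some recombination could occur after day 14. Yet exposure is highest just after dosing, and germinal center cells marked a little later would largely descend from earlier responders anyway. To defeat a claim about some cells, essentially the whole population would have to come from new recruits labeled during the fading tail of the drug. That is implausible.

Might I simply be counting a lingering germinal center? Those cells are CD38-low and GL7-positive in mice, so they fall outside my gate, and mature plasma cells largely lose B220. Some counted cells may have left a germinal center only recently, but the wording explicitly allows descendants. Nor does it claim NP specificity, quiescence or recall function, so I need no assay for those. A clear population in all eight mice is ample for an existence claim.

I see no material risk in concluding that some early responding B cells, or their descendants, persist with a memory phenotype at week ten. I would book the cytometer and run it as planned.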